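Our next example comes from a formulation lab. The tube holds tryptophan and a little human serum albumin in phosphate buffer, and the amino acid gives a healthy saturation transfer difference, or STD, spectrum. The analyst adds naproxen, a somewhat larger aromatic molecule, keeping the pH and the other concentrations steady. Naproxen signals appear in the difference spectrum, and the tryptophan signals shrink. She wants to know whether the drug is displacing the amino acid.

Notice that the thing being saturated is albumin, a folded, soluble protein. The analyst set the number of binding pockets when she pipetted it in, and naproxen cannot make more albumin.

Why do I bother saying so? Suppose the amino acid had itself assembled into gel fibres. A newcomer could then join those fibres, increase the amount of solid and change the rate of release. You might see this same spectral pattern while the gel grew stiffer, and you would need dissolved concentrations and solid-state carbon spectra to interpret it.

Our tube has no such network, so we use the ordinary competition reading. Calculate STD as the reference intensity minus the saturated intensity, divided by the reference. Do that at several saturation times, and compare tryptophan's initial build-up slopes as naproxen increases. Run the usual protein-free blank to make sure you aren't irradiating either ligand directly. A progressive fall supports displacement, which makes sense for two compounds known to bind albumin's drug site II. She can report it that way.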